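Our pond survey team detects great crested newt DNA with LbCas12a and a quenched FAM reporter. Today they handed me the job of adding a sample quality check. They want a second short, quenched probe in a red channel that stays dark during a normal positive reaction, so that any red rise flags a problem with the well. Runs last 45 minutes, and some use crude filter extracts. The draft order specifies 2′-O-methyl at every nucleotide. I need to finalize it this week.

The red probe will share a well with activated Cas12a whenever newt DNA is present, so surviving that enzyme is its first requirement. Full 2′-O-methyl substitution does not ensure this, and neither does a complete phosphorothioate backbone. LbCas12a cuts both, although less readily than DNA. We could end up flagging exactly the ponds that contain newts.

I will specify locked nucleic acid (LNA) for every nucleotide. A cheaper probe with scattered LNAs would just be cut later or in different places, and I need it to remain whole.

That choice rests on a few short strands, and other groups have had mixed results, so I will test it in clean buffer first. My challenge mix will contain 50 nM LbCas12a, 50 nM guide and 20 nM newt target at 37 °C. I will follow 200 nM LNA probe and 200 nM plain DNA probe in separate wells for 90 minutes, alongside partners lacking target. The DNA probe needs the same red dye and quencher, since our FAM reporter cannot set the scale for that channel.

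For each probe, I will work out (F − F0)/(Fmax − F0). F is its reading with target, F0 is its reading without, and Fmax is the reading from 200 nM completely digested red DNA probe. A pass means that this cleaved fraction stays within noise of zero for LNA while rising strongly for DNA.

Next I will incubate 500 nM probe with activated enzyme, withdraw aliquots over time and stop them at 65 °C for 10 minutes. On a 20 percent polyacrylamide, 8 M urea gel, I need a steady full-length band with no shorter products.

Finally, I will repeat both checks in filter extracts spiked with target. Protection in buffer may not carry over to pond material, and I must know what a normal well looks like before setting a warning threshold.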